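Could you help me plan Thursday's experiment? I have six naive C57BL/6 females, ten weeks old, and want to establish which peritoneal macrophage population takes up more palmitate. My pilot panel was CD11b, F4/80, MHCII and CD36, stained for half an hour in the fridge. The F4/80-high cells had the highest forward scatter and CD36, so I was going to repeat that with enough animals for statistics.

Measure uptake itself, because repeating the pilot will probably give you a reproducible but backwards ranking. Small MHCII+CD206+ cells stain more weakly for CD36 in the cold, yet accumulate more fluorescent palmitate than residents.

For each mouse, put one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, wash twice with cold BSA buffer. Add viability dye and your panel, now including CD206, and run the samples straight away. Analyze the subsets as within-mouse pairs.

Use spare cells for two supporting checks. First, stain CD36 after 20 minutes on ice or at 37 °C, and calculate each subset's background-subtracted warm/cold ratio. Expect it to exceed one in MHCII-high cells, suggesting that your pilot understated their available receptor. Second, fix, permeabilize and stain CPT1A for two hours at 4 °C with Fc block.

CPT1A, TMRM and any Cd36/Pparg transcript data should side with uptake, against scatter and cold CD36. Claiming that CD36 carries the palmitate would still require blockade or deletion.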